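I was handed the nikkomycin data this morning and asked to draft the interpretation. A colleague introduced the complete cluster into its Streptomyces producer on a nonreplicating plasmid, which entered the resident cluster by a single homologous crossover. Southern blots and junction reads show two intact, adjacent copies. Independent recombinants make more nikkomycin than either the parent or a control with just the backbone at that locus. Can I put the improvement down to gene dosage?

My first instinct is to compare the recombinants with the backbone control and credit the difference to the second copy. Before I do, I should ask whether anything else changed along with the count.

With a ΦC31 vector, something would have. The new cluster would sit in the chromosome core, possibly far from its usual neighbors. A lone copy moved that way sometimes yields as much as two copies, and sometimes only the parental amount. I would need to knock out the resident cluster and test one copy at the attachment site before claiming dosage. Labs have had mixed results and the evidence is slim, so I would have to check it in this particular strain.

But this plasmid went in by homology, and the blots and junctions put both copies at the original address. Nothing has moved to another region, and the backbone is already controlled for. I will go ahead and plot all the clones, estimate the gain and its uncertainty, and write that the tandem duplication supports a dosage effect.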